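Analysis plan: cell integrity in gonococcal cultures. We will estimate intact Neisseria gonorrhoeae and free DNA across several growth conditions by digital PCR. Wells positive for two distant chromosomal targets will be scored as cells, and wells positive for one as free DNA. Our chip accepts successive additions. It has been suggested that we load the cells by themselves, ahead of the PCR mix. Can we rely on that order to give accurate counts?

The usual approach is to stir the cells into master mix just before loading, but PCR reagents lyse gonococci, and speed only shortens the contact. DNA released in the tube would be expected to scatter among wells, lowering the cell count and raising the free-DNA estimate.

Loading cells first postpones that contact until they are in the wells. It gives double-positive counts in line with the cell input, and very few from supernatant. We can therefore use it, though we will not claim superior accuracy, since a quick premix might do too little harm to matter.

Cultures will be diluted in fresh medium to about 100 CFU/µL. For an array of about 2,000 wells holding up to 12 µL, we will load 2.5 µL of cells, then 8 µL of PCR mix, then oil immediately. Cycling will begin with 10 minutes at 95°C. Supernatant (1,000 × g, 15 minutes) will provide the free-DNA reference.

Premixed runs will be accepted only if they match cells-first replicates from the same culture at equal input, in both double and single positives. The primary analysis will use cells-first loading.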